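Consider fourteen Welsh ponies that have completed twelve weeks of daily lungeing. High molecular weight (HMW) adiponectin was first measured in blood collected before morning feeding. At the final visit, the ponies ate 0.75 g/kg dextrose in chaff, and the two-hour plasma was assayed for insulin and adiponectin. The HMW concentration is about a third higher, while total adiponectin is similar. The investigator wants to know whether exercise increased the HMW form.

Crediting exercise would overlook a rise that the dextrose alone could explain. Within two hours, this meal commonly adds a fifth to a half to HMW adiponectin. Total adiponectin changes little, so its stability offers no reassurance. Measure HMW adiponectin in plasma saved from before the final meal, or bleed the ponies again under the original conditions, with hay and concentrates withheld for three hours or more. Compare those results with the starting values. Without such samples, report that the exercise effect cannot be distinguished from the test's effect.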